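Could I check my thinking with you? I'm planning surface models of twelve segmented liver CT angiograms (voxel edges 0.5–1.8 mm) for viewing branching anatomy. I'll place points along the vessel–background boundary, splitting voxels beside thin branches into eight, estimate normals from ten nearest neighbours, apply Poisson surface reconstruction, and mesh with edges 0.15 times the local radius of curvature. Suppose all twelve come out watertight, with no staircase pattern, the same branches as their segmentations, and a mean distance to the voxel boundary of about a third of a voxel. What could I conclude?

Let me take the results in turn. Poisson reconstruction tends to produce closed, smooth surfaces, so being watertight and free of staircases shows that the pipeline behaved properly, although those properties alone say little about fidelity.

What I'd most want to know is whether that smoothness cost you any anatomy. On a vessel only a voxel or two wide, the ten nearest neighbours can include points from the opposite wall, which can spoil the normals and cause a branch to vanish or fuse with its neighbour. A mean distance could hide that, since the large vessels supply most of the surface. But your subdivision adds points in just those places, and, more decisively, you would have the same branches as the segmentation in all twelve cases. That directly tests the failure that would matter for viewing.

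A third of a voxel is roughly 0.2 to 0.6 mm, depending on the scan and direction. That is about the departure I'd expect when a smooth surface cuts across the corners of a stepped boundary, so I wouldn't try to drive it to zero. It could be a noticeable share of the thinnest vessels' diameters, but it won't change which branch comes from where.

You could conclude that, across these twelve scans and voxel sizes, the method gives smooth, closed models that preserve the segmented branching with subvoxel average agreement. They are suitable for viewing the branching anatomy.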